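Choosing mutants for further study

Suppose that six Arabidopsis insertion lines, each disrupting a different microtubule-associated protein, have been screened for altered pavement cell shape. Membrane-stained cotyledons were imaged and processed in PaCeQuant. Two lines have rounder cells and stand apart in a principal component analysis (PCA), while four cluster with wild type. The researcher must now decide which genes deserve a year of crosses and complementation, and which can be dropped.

Dropping the four overlapping lines could discard the very genes that restrain lobing. Automated segmentation can fail on large, highly lobed cells, so a mutant that makes more of them is represented by its most ordinary cells. Rounder mutants remain easy to segment, and their separation shows sensitivity only to reduced lobing. Testing features one at a time would inherit the same bias.

Check the measurements before making the shortlist.

1. Lay the detected outlines over the raw images. In each line and wild type, count complete, in-focus cells that were missed or split, noting their shapes.
2. Obtain a sample that the software did not choose. This is the decisive step. With genotypes concealed, draw a diagonal across each field and outline every complete, in-focus cell touching it in ImageJ. Use roughly 60 to 100 cells from 7 to 20 plants per genotype in each of two or three replicates.
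3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both ratios generally fall as lobing increases.
4. Compare the methods within each genotype, especially at high area and low circularity. Because diagonals favor large cells, also compare detected with missed cells inside the traced sample. Different values for the same cell indicate outlining differences.
5. Estimate each line's difference from wild type by both methods, with plants as replicates. Rank lines by the traced values if detection depends on shape or the estimates conflict.
6. Label automated lobe counts, lobe widths and PCA as describing detected cells only.

Drop a line for unchanged lobing only when the traced sample's confidence interval excludes an effect worth pursuing. All four may indeed be normal. Evidence for this bias is limited, and PCA alone can conceal small shifts. If nearly all eligible cells are outlined correctly and the methods agree across shapes, the automated measurements can guide the choice.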